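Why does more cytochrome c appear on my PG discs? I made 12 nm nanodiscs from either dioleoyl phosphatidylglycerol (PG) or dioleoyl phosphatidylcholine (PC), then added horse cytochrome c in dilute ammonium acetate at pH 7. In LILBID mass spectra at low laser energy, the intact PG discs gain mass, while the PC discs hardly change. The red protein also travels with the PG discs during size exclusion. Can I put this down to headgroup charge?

Yes, you can. Charge becomes a misleading guide when you disrupt discs with the laser and count the lipids left on scaffold monomers. There, dioleoyl PG and PC are retained about equally, possibly because the scaffold mostly touches their tails.

Your protein was added to finished discs and already binds in solution, as the column shows. Cytochrome c is positively charged at pH 7 and meets the exposed headgroups, so its preference for anionic PG is ordinary electrostatics. Report it that way. Repeating the column with more salt should weaken the association.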